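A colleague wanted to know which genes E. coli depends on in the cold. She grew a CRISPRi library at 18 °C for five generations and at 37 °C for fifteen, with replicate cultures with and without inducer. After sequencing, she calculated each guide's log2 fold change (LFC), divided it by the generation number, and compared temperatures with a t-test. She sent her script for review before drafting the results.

The warm cultures doubled three times as often as the cold ones, and the script assumes that this triples every LFC. Count floors, escapers and changing pool composition can all break that proportion. Suppose a guide bottoms out at −5 at both temperatures. It scores −1 per generation in the cold and −0.33 in the warm, and becomes a false cold-specific hit. Knockdown lag pushes the opposite way. A t-test catches neither problem, because replicates share the bias.

She should graph warm against cold LFCs for all guides and add a smoother. Her scaling stands if the trend is straight with slope three. If it is not, genes should be judged by their distance from that trend, using these revisions.

Express the reads as counts per million. At each temperature, take the uninduced mean as the baseline b, removing thinly covered guides. Turn each induced value x into strain doublings with n = m + log2((x + 0.5)/b), where m is that culture's generation number. Collect the induced samples from both temperatures in one guide-by-sample matrix and run limma's `normalizeBetweenArrays(N, method="cyclicloess")`. Convert the output, n*, to b × 2^(n* − m), scale each sample to its original depth, and round. Leave the uninduced counts alone.

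Next, redraw the graph and fit `~ condition * exposure` in DESeq2. If the slope is now about one, exposure should simply mark induction, because the scale difference is already gone. If it is about three, use centered and scaled generations of induction, counting uninduced as zero. Test the interaction at, for example, `lfcThreshold=1` and adjusted P below 0.05, noting that the units follow the exposure coding.

Interactions should then scatter around zero throughout the depletion range, with few ribosomal hits. Guides at the floor at both temperatures remain unreadable. The adjustment has had little validation and assumes most guides behave alike, so she should measure key mutants individually and match generations next time.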